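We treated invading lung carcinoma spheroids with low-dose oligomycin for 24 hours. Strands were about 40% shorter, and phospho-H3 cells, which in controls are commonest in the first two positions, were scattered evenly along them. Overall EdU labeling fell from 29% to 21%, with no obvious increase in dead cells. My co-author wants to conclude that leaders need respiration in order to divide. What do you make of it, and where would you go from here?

I think that conclusion goes beyond the data. You have shown that oligomycin shortens strands, lowers proliferation and removes the front bias in mitoses. But every cell saw the drug, and EdU fell overall, so a general slowdown could explain much of it. Leaders might also divide less because they have stopped advancing. Or cells may normally replicate DNA further back and move tipward in G2, a drift that may need respiration, so oligomycin could change where they divide. Evidence for that drift is mixed, so check it in your controls. Your co-author could still be right, and I'd test it in this order:

1. Rescore the existing images as the fraction of cells positive at each position, for both EdU and phospho-H3. An even scatter could mean fewer mitoses in front or more behind, and shorter strands distort raw counts. Test the treatment-by-position interaction across independent experiments, comparing strands of similar length. A disproportionate EdU drop in leaders would be encouraging, especially as phospho-H3 counts are usually small. If control mitoses peak ahead of EdU, suspect drift and stain for G2 (cytoplasmic cyclin B1 without phospho-H3). Drift predicts a tipward rise in the G2/S ratio that oligomycin flattens.
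2. Slow invasion another way, for example with 10 to 25 µM GM6001 if your strands depend on MMPs. If the front bias also disappears, it may simply follow invasion.
3. Film a nuclear reporter every 15 minutes for 24 hours. This shows whether leaders stall before their cycle slows, and whether they get replaced, since the tip cell at fixation may not be the original leader. Track backward from divisions to see whether cells gain on the tip beforehand, as two-color FUCCI can't separate S from G2.
4. Confirm that your dose lowers oxygen consumption, and repeat with a complex I inhibitor such as piericidin A, with and without 1 mM pyruvate. Rescue would point to a need for NAD+ regeneration and aspartate more than mitochondrial ATP. Check your medium first, as many already contain pyruvate.
5. For the direct test, mix labeled cells carrying an inducible respiratory knockdown with controls, and induce after strands form. Compare division in affected leaders and affected followers, each against controls at the same position.

If time is short, do the first two and write: "Oligomycin reduced invasion and overall proliferation, and abolished the enrichment of mitotic cells at strand tips." Keep the last clause only if it survives the rescoring.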